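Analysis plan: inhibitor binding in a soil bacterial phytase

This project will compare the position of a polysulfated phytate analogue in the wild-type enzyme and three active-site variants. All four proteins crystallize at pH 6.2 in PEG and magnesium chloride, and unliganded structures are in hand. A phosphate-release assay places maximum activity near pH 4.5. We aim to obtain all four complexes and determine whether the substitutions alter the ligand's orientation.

Inhibition data will set the soaking conditions. We will default to neither pH 6.2 nor 4.5, because such analogues can differ in potency by about two orders of magnitude over 2.5 pH units. An empty site could then be wrongly blamed on a substitution.

For each protein, we will obtain IC50 at pH 6.2, 5.5, 4.5, 3.5 and 3.0 at one substrate concentration, [S], and measure Km separately. Assuming competition, Ki = IC50/(1 + [S]/Km), and [L]/([L] + Ki) gives an optimistic occupancy at ligand concentration [L].

Crystals will spend 10–25 minutes at the most inhibitory pH compatible with diffraction, in fresh precipitant solution with 0.6 M buffer and analogue just below its solubility limit. The cryoprotectant will match in pH, buffer and analogue concentration. Damaged crystals will prompt shorter or stepwise transfers.

Orientations will be compared only where omit maps resolve the full ligand, including its axial substituent. Missing density will trigger a review of pH before any longer soak. Because the approach has limited precedent, we will retain pH 6.2 if binding proves tight under growth conditions.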